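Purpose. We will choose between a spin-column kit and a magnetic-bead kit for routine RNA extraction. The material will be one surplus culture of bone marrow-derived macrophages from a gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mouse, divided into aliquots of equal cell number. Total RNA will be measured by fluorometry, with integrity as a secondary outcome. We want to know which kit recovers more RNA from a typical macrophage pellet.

An RNA yield reflects how much RNA the pellet contains and what fraction the kit recovers. Equal aliquots of one culture start with the same content, so a consistent difference in yield can be assigned to extraction.

Macrophages of this strain do express their human CFTR transgene. That matters when they are treated as CFTR-deficient and compared with wild type to judge whether CFTR is needed. Here the same cells enter both arms and no conclusion concerns CFTR. The comparison needs neither a transgene assay nor different donors.

We will mix the suspension well, assign aliquots to the kits at random and process them in one session according to each manufacturer's instructions. Yield will be calculated as concentration multiplied by recovered eluate volume, divided by input cell number. We will report each kit's mean and spread, the difference between means with its confidence interval, and RNA integrity, identifying the extractions as technical replicates.

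The surplus culture will be used as it is, and we will adopt the kit that recovers more intact RNA.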